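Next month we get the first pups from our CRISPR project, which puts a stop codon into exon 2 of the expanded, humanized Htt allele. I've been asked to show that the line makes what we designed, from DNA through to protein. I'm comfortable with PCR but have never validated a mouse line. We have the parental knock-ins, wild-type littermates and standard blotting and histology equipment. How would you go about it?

I'd screen the founders by sequencing and do the full validation in their F1 offspring, because founders are often mosaic.

Amplify across exon 2 from ear DNA and Sanger sequence it, then breed two or three positive founders to wild types. The stop should consistently travel with the expanded repeat, showing that it is on the right allele. In F1s, size the CAG repeat, use long-range PCR and a copy number assay to catch deletions or extra donor insertions, and sequence the top predicted off-target sites.

Next, sequence brain RT-PCR products spanning exon 2 to check for skipping, and measure the edited transcript with allele-specific qPCR, including controls without reverse transcriptase. Nonsense-mediated decay may lower it. Measure Htt1a too, since expanded alleles already make this short transcript, whose exon 1 protein could be mistaken for yours.

For protein, compare three or four young heterozygotes with matched parental heterozygotes and wild types. On a 3 to 8% Tris-acetate gel, D7F7 should show loss of full-length mutant huntingtin with the normal band retained. Look for the short product with mEM48, starting at 1:50, since polyglutamine antibodies like 1C2 can miss it. Run sonicated whole lysate on a 4 to 12% Tris-glycine gel and transfer to nitrocellulose, as PVDF can lose the fragment. With about 140 glutamines, look near 50 kDa (nearer 100 on Tris-acetate). Detection and size vary between labs, so check against repeat-matched exon 1 transgenic lysate. Expect the band in parentals too, but not in wild types.

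A missing band may reflect low expression or aggregation, so blot the stacking region too, and finish with mEM48 or MW8 staining of striatum at around two and six months.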